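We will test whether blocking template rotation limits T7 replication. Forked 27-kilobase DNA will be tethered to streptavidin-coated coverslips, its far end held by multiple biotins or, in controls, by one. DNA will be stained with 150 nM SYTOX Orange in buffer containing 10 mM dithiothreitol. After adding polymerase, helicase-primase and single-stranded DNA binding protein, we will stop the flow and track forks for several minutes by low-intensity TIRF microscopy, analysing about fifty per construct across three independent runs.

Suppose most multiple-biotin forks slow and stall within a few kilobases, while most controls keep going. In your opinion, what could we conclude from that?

You could reasonably conclude that blocking template rotation limits T7 replication, most likely because positive torsional strain builds ahead of the fork.

The fork unwinds one turn for about every 10.5 base pairs, so a few kilobases generate a few hundred turns. A single biotin lets those turns escape by swivelling, whereas multiple biotins holding both strands prevent this. Gradual slowing followed by stalling is what rising torque should produce. The constructs share proteins, dye and illumination, and about fifty forks each across three runs is adequate for so large a contrast.

Light-induced nicking of the stained DNA might seem a concern, but a nick ahead of the fork would release the strain and make a constrained molecule behave more like a control, shrinking the difference. Damage that stopped forks directly would affect both constructs, yet most controls keep going. Low illumination and dithiothreitol also limit such damage. Nicking could account for a few constrained forks that continue, but the selective stalling of the majority points to blocked rotation.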